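The α-synuclein assay I've been reading about is meant to reveal whether disturbed lipids affect that protein in particular. It forms spots while soluble controls don't. But an inert fluorescent protein sent to the same membrane also forms spots, because the cells struggle with membrane cargo of many kinds.

Then there's the light-based assay for tagged protein in delivery particles. Buffer looks clean, yet particles with no tag give signal, possibly by weakly activating the detection enzyme. In each, a control too unlike the sample makes a generic effect look specific.

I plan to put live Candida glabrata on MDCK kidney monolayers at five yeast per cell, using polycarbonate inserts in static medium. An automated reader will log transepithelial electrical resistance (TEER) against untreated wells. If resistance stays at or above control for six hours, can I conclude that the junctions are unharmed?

My untreated wells are the soluble protein and the buffer blank over again: they lack the burden along with the activity. On Caco-2 cells, live yeast raise TEER nonspecifically throughout this window, perhaps by blanketing the surface, and can mask junction opening. I can only suspect that for MDCK, but "unharmed" could be false reassurance.

Unlike particle background, this has no accepted subtraction, so I need flux whenever yeast are present. I'll add Lucifer Yellow apically at 1 mg/mL, include a harmless yeast, and read the basal side at zero and hourly for at least seven hours. Higher TEER with both species would suggest a generic rise. Extra dye passage without cell death would implicate the junctions, whatever the reader logs.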